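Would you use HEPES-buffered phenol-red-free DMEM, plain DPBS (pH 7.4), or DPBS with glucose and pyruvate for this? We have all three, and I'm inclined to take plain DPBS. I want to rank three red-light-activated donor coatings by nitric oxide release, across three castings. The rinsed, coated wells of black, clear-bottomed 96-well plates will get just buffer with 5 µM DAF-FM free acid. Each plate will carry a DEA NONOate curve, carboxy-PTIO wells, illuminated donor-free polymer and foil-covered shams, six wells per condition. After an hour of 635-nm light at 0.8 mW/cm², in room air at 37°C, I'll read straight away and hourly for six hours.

A nitric oxide molecule leaving one of these coatings enters a well with no cells in it. It can escape into the air or react with dissolved oxygen to form the nitrosating species that turn DAF-FM into its fluorescent triazole. The best buffer is the one that offers it the fewest other fates.

What would it meet in DMEM? Even without phenol red, there are amino acids and vitamins that can compete for reactive intermediates or add background. Riboflavin barely absorbs at 635 nm, but room light and the reader's blue excitation can reach it, and with HEPES present that can generate superoxide, which consumes nitric oxide. Glucose and pyruvate are less troublesome, but there is nothing here for them to feed.

Does plain DPBS lack anything the assay needs? The free acid requires no esterases, room air supplies oxygen, and phosphate holds pH 7.4 without carbon dioxide. Micromolar release will not exhaust that buffering. A donor needing a thiol partner could behave differently, but you describe these as light-activated and are ranking them under one shared condition.

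During illumination, the dye absorbs almost none of the red light, and 0.8 mW/cm² is too little to cause much heating. Rinsing has removed loose donor, the illuminated polymer shows any matrix signal, and the foil shams capture dark release, including any prompted by the reads. Over the following six hours, the triazole accumulates, so each reading reflects release up to that point. The NONOate curve shares the plate's history and will show whether a strong coating is approaching dye saturation, while three castings cover fabrication variability.

The one ambiguous journey is through the carboxy-PTIO wells. That scavenger converts nitric oxide to nitrogen dioxide, which can promote nitrosation of the dye, so incomplete suppression there would not by itself discredit a coating. This affects how you read that control, but your ranking rests on the other wells and it gives no reason to prefer another buffer.

Use plain DPBS and run the plates as planned.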